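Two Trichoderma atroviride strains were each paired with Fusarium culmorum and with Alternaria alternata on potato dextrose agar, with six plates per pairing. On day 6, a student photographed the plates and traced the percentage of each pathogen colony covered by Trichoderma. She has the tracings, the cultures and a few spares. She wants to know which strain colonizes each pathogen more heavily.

Start with how a tracing comes about. The amount of Trichoderma in a colony is its visible area times its amount per unit area, plus whatever lies hidden. A photograph records only the area. One strain may form a denser mat, or enter along the agar beneath the host, without changing the tracing. Both unknowns depend on the host, so no general factor converts coverage into amount.

The sample must therefore include the colony's full width and depth. Harvest all mycelium inside the pathogen's outline, from the overlying Trichoderma to the layer against the agar, and nothing outside it. A plug or shallow scrape can miss patchy or buried growth.

That harvest contains two fungi, so it needs a count that recognizes only one. Absolute qPCR provides it.

1. Weigh each plate's harvest (M), freeze it and homogenize it. Extract a weighed portion (m) into elution volume V.
2. Choose Trichoderma-specific primers whose target has equal copy number in both strains, ideally one per genome. Confirm that pathogen-only DNA gives no signal.
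3. Each cycle multiplies the target by a constant factor, so Cq = a + b × log10(copies). Fit this to tenfold dilutions of a known standard. Efficiency, 10^(−1/b) − 1, should be about 90–110%.
4. Amplify volume v of extract diluted D-fold, testing a further dilution for inhibition. Inverting the line gives N = 10^((Cq − a)/b) copies per reaction.
5. Undo each subsampling to obtain copies per colony = N × D × (V/v) × (M/m). Use this total, since Trichoderma's share of the DNA also rises when the pathogen declines.
6. Compare log10 totals within each pathogen, with plates as replicates. A mean difference d is a 10^d-fold change.

Spores and dead cells also contribute, so record sporulation. If DNA and coverage disagree, section the spares vertically to look for denser or buried growth. More DNA alone does not prove parasitism or killing.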